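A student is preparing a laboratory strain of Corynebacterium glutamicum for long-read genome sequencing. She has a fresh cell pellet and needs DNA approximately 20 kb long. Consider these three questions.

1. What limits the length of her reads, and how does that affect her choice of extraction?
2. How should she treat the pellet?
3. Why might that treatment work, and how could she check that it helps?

1. Reads cannot span more genome than the extracted fragments do. Physical disruption leaves about 2–8 kb, while detergents alone may release nothing.
2. She should combine Zymolyase with DTT, SDS, Triton X-100 and Tween-80, incubating for half an hour at 50°C and then three hours at 37°C. This can liberate fragments of the size she needs.
3. Zymolyase contains both glucanase and protease, so the lack of yeast glucan does not rule it out. The protease's role remains unconfirmed. Comparing yield and size with and without Zymolyase shows whether the preparation helps.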